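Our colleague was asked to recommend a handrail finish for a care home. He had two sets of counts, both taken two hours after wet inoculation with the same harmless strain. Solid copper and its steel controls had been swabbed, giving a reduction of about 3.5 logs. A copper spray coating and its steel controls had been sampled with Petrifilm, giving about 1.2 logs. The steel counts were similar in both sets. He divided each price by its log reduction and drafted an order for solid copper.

The order should wait, because the sampling alone could account for the 2.3-log lead. Pressing film onto copper commonly recovers two to three logs more colonies than swabbing it. Cells harmed by the metal are thought to repair themselves on the gel, whereas friction and elution finish them off. A swabbed product therefore receives credit for deaths that may have occurred during sampling.

The matching controls offer no reassurance. Steel does not inflict this injury, so the methods would be expected to agree there even while differing a thousandfold on copper.

He should rebuild the comparison in this order.

1. Decide which measure governs the purchase. Swabbing is closer to standard efficacy tests, while film reveals more of the cells still able to grow. Nobody yet knows which better predicts transfer to residents' hands.
2. Test both finishes and steel with both methods, using fresh replicate areas of one size. Hold exposure time, medium and incubation constant.
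3. Culture the entire swab eluate, or enlarge all the areas. An empty plate means below detection, and any resulting gap or reduction is only a minimum.
4. Obtain G = mean log10(film count) − mean log10(swab count) for all three materials. Each finish's G minus the steel G is its copper-specific gap. One finish's value cannot be lent to the other, because the gap can run from a few-fold to tens of thousands-fold.
5. Confirm that the steel gap is small, since a large one suggests faulty collection. Put portions of one eluate on film and agar to check that the medium is not responsible.
6. Compute each reduction as mean log10(steel count) − mean log10(finish count), staying within one method.
7. Compare prices against reductions obtained the same way, and show the two rankings separately.

If the same finish wins both times, the recommendation is well supported. If the rankings differ, the buyer should be told that the choice depends on the measure.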